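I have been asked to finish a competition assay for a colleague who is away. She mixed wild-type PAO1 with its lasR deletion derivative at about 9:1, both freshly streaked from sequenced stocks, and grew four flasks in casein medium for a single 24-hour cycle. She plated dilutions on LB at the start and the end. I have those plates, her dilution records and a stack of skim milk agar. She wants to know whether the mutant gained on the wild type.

Each colony on these plates descends from one of the two strains she put in. The wild type secretes LasB and clears milk, whereas the deletion strain makes little or no halo. The question for me is whether anything else could be hiding among the clearing colonies.

That would be a worry after a couple of weeks of transfers on casein. Over that time, rpoS mutants can arise and spread by using their neighbors' aminopeptidase, all while making ordinary halos. I would then need plates with N-acetyl-L-glutamate as the only nitrogen source, on which they fail to grow. But these flasks ran for one cycle from sequenced stocks. A new mutant has had no chance to reach a frequency that would affect my counts, so a halo identifies the wild type and the usual scoring applies.

1. I will calculate total CFU per mL for each flask at both times from the LB counts, dilutions and plated volumes.
2. I will patch a few hundred randomly chosen colonies per sample onto milk agar, next to both parent strains, and score them after 18 hours at 37°C.
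3. I will multiply each total by the fraction without halos to get mutant CFU. The remainder is wild type.
4. For each strain, I will calculate m = ln(final CFU/initial CFU)/24 hours.
5. For each flask, I will take w = m(mutant)/m(wild type), then report the mean and confidence interval across the four flasks.

If w is convincingly above 1, the mutant gained. Should she also want to call it a cheater, she will need to show that it grows poorly by itself on casein. My effort is best spent on patching enough colonies from the starting samples, because the mutant is scarce there and a noisy starting fraction carries straight into w.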